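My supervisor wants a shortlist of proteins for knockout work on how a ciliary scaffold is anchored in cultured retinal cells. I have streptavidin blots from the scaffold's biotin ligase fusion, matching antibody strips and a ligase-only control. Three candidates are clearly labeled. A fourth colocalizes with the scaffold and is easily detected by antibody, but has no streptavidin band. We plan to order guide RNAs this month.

Ranking by brightness could cost us a real neighbor, because a protein that takes up biotin poorly can remain blank right beside the ligase. Before dropping the fourth candidate, I will make it the bait, verify its localization, and compare its labeling with the control.

If it labels the scaffold strongly while its own tagged and untagged forms stay faint, it is probably a poor substrate and belongs on the shortlist. If it labels itself well, I will consider tag position and abundance. If neither direction shows labeling, I will list it as unresolved.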